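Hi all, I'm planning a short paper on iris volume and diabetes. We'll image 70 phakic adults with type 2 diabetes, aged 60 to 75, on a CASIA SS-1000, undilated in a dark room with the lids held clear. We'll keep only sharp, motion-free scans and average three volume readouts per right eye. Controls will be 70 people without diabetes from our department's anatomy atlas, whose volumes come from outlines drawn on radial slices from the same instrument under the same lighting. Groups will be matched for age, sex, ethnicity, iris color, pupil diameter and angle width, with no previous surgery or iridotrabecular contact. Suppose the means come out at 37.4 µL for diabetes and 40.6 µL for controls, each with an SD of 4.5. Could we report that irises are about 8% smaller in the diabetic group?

Your arithmetic holds: 3.2 µL is 7.9% of the control mean, and with a standard error of about 0.76 µL, the 95% interval runs from roughly 1.7 to 4.7 µL. Chance is an unlikely explanation. I would next worry about pupil size, since diabetes can reduce dilation in the dark and iris volume changes with dilation, but you've matched on that. Lids, motion, surgery and iridotrabecular contact are covered too.

That leaves how the images become volumes. Your diabetic values are readouts, which I take to mean the instrument's automatic segmentation, while the atlas values come from drawn outlines. Sharing a scanner doesn't make those the same measurement. The software has to locate the posterior iris surface, where pigment attenuates the signal, and decide where the root ends. A person tracing may place both differently, and may use fewer slices. For a typical iris thickness of about 0.4 mm, an average boundary difference of only 0.03 mm would produce nearly your whole effect.

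Would sharp scans and triplicate readings protect you? They reduce random error, but a consistent boundary offset would survive both. And because every diabetic eye gets one method and every control gets the other, no statistical adjustment can separate method from disease. I can't tell the size or direction of any offset, so the true difference could be absent, as measured, or larger.

I'm confident, then, that these numbers alone wouldn't support reporting 8% smaller irises. Retrieve the atlas scans and have both groups outlined afresh under one protocol, with the same slice count and root definition, by a grader masked to diabetes status. Report the difference from that comparison.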